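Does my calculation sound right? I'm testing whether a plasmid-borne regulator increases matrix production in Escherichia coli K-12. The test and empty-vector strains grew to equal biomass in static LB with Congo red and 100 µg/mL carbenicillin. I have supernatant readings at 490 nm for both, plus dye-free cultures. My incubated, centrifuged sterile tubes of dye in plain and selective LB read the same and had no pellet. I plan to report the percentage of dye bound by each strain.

Dye missing from a supernatant represents binding only if nothing else removes it from solution. Gentamicin can break that assumption by precipitating Congo red, probably through its positive charge. You used carbenicillin, which is negatively charged like the dye, and your sterile tubes show that the dye stayed dissolved.

Keep your selection and proceed as planned. Calculate 100 × [1 − (S − B)/C], where S is the sample, B its dye-free culture, and C the sterile selective dye medium. Since biomass matched, compare those percentages directly across replicates.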